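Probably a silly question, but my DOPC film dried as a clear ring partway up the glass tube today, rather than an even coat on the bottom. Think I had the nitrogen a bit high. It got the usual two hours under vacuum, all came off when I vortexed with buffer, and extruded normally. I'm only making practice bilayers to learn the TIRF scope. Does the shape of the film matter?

No, the shape doesn't matter here, so go ahead and use them. A strong nitrogen stream pushes the solution up the wall, where it dries as a ring. What counts is that the solvent was removed and the lipid all went into suspension, and yours passed on both. With only DOPC there are no components to separate during drying, and extrusion evens out differences in how the film hydrated.

For the next batch, a few habits make it easier:

- Turn the nitrogen down until it barely dimples the surface, setting the flow before you point it into the tube.
- Tilt and rotate the tube as it dries to spread the film over the bottom.
- Make sure the buffer reaches any high ring, since lipid left on the wall lowers your concentration.

Keep the vesicles at 4 °C and use them within about a week. For practice bilayers, the glass matters far more than the film, so use freshly cleaned, hydrophilic coverslips, incubate with about 0.2 to 0.5 mg/mL lipid in buffered saline for 20 to 30 minutes, and rinse without letting air touch the surface. If you've included a fluorescent lipid, close the field diaphragm, bleach a patch and reopen it. Recovery within a few minutes tells you the bilayer is continuous and fluid.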